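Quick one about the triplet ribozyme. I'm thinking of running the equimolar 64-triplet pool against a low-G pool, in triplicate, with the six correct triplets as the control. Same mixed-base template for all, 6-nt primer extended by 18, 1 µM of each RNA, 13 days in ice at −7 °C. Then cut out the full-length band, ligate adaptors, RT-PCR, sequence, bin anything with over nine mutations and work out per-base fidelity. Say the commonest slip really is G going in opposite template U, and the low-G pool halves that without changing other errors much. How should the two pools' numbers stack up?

G opposite U is a wobble pair, so a triplet carrying it can bind well enough to be ligated in place of the correct one. In your reads, that appears as G where the product should have A. Halving it removes half of that class of error, and the overall gain depends on how large the class was to begin with.

I did wonder whether the nine-mutation cutoff could shape the comparison, but the two populations sit well apart. An unrelated 18-mer would have about 13 or 14 mismatches, and only roughly 2% of random sequences would pass with nine or fewer. A real copy at, say, 90% fidelity averages about two errors and would almost never exceed nine, even allowing for errors clustering within triplets. Unless junk overwhelmingly dominated your gel-purified band, moving the cutoff by one or two would barely shift either figure. Both pools get the same filter too, so I'd keep it.

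For a rough illustration, suppose the equimolar pool gives 8 errors per 100 bases, of which 4 are G opposite U. The low-G pool would then give about 6, taking fidelity from 92% to 94%. If a quarter of the template positions are U, the A-to-G rate at those positions would fall from about 16% to 8%. The share of perfect 18-mers would rise from roughly 22% to 33%, treating errors as independent.

The six-correct-triplet control should come out highest, near 100%, with its few errors coming from RT-PCR, sequencing and occasional misplaced triplets. The low-G pool should come next and the equimolar pool last, with the gap between those two equal to about half the equimolar pool's G-opposite-U error rate per base copied.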